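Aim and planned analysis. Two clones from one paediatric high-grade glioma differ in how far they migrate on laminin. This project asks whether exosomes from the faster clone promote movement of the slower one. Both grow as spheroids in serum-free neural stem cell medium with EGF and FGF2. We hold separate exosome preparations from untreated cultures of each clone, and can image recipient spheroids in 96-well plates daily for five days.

Addition alone could miss an effect, since the slower clone's own exosomes and its growth factors may saturate the response. We will therefore test rescue after suppression from the outset.

We will proceed only if a GW4869 concentration, sought initially within 10–20 µM, reduces vesicles released per cell and preserves five-day viability. Partial suppression is acceptable.

Arms A and B will receive matched DMSO, while C and D will receive continuous GW4869. A and C will get plain liposomes. B and D will get fast-clone exosomes at 10 µg/mL of protein on days 0, 2 and 4.

Areas will be divided by their day 0 values. The primary endpoint is D − C on day 5. If A − C shows clear inhibition, we will report (D − C)/(A − C) as the fraction restored. We will test (D − C) − (B − A) across independent experiments, because evidence that suppression unmasks responses is still limited.

An additional inhibited arm will receive equal amounts of slow-clone exosomes to assess donor specificity. Rescue will not be taken as evidence that untreated cells speed up.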